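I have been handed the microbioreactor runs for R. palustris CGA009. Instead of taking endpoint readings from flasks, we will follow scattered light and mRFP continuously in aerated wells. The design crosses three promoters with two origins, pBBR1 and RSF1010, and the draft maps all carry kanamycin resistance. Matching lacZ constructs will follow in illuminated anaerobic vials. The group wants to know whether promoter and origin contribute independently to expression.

What would an origin effect mean here? The instrument still averages over a well, so frequent readings won't distinguish low expression from missing plasmids. In this strain kanamycin is as good as gentamicin for pBBR1-mRFP, but can leave RSF1010-mRFP or pBBR1-lacZ below one copy per chromosome. I could end up fitting a model to failed selection. I'll redraw the maps for gentamicin and use 300 µg/mL.

First I need wild-type wells with each antibiotic. The traces will show how soon growth ends, and ten days on drug-free agar will show whether the cells recover. I want both speed and permanence, though I can't claim that poor killing is the proven cause of plasmid loss.

The maps also need an rrnC terminator after the marker, or the cassette reversed. Otherwise all three promoters might mostly report read-through.

The biggest temptation is to pilot only the easy pBBR1-mRFP construct, which would probably pass with either drug. I'll pilot every origin, marker and cargo combination we intend to use.

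From spare wells at mid-exponential phase, I'll extract total DNA and quantify the marker and dxs by qPCR. My standard curves must show 90–110% efficiency. Marker copies over dxs copies gives plasmids per chromosome, and below one I won't proceed. I'll also send independent transformants and revived stocks through the cytometer to see how many cells are dark.

The vials need all this afresh, with LacZ assays or RT-qPCR for expression because mRFP requires oxygen. The case for gentamicin is lightly replicated and only indirect for phototrophic maintenance, so my own ratios will decide. A kanamycin version that passes would be acceptable.

If something fails, I'll switch markers before increasing the dose, which could just slow growth. My fallback is integration into the native plasmid, with segregation checked in both modes, although that would sacrifice the origin comparison.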